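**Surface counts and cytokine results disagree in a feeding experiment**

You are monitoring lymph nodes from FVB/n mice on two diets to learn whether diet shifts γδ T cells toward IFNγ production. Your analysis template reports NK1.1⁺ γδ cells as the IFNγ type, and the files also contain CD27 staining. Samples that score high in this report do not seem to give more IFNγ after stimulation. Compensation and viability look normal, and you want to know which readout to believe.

Such counts arise when a template turns antibody binding into a functional label borrowed from another strain. NK1.1 is associated with CD27⁺, IFNγ-biased γδ cells in C57BL/6J. In FVB/n nodes, it is stronger on CD27⁻, IL-17-biased cells, so a high score could reflect more of those.

To correct the analysis, reopen the files and isolate live, single CD45⁺ CD3⁺ TCRδ⁺ events. Draw the CD27 threshold from a fluorescence-minus-one control. Report all CD27⁺ events as IFNγ-biased, whatever their NK1.1 signal, and use that same definition for any later sort. Avoid switching to NKG2D, which favors CD27⁻ cells in both strains.

To confirm the diagnosis, view NK1.1 against CD27 in each diet group. Evidence for the strain difference is modest, and diet could also affect expression. Then stain for IFNγ and IL-17A after giving sorted CD27⁺ and CD27⁻ cells three hours of PMA, ionomycin and brefeldin A. Base claims about cytokine production on that direct measurement, since even CD27 separates the functions imperfectly.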